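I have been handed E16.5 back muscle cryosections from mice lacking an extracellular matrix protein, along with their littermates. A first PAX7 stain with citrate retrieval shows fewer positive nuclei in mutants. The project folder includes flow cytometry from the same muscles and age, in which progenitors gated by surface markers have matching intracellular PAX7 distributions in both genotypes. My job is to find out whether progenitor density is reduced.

The usual approach is to stain both genotypes with a protocol that works in controls and count the positive nuclei. Its flaw appears when a mutation lowers the marker in each cell, as deleting an upstream regulator can. Dim cells then drop out of the count, however good the littermates look. In that case I would test 10 minutes of −20°C acetone and 10 minutes of air-drying before blocking, judging the result on mutant tissue.

Here, though, PAX7 per cell has already been measured at the right age and site, and it matches. The cells were selected by surface markers, so those with little PAX7 would have shown up in the distribution. The littermates are therefore a fair guide to sensitivity, and I can keep the standard protocol.

1. I will rehydrate 10–12 µm sections in PBS, taking matched levels and processing both genotypes together.
2. I will heat them in pH 6 citrate at 95°C for 15 minutes and let them cool for 20 minutes.
3. I will block with 5% horse serum and 0.5% Triton for 1–3 hours at room temperature.
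4. I will apply PAX7 and myosin antibodies overnight at 4°C, leaving them off one section to check background.
5. After washing, I will apply secondaries for 45–60 minutes at room temperature, counterstain the nuclei and mount.
6. I will image coded slides at fixed settings and count PAX7-positive nuclei using one threshold.
7. I will divide each count by myosin-positive area, since a smaller muscle could hold fewer progenitors at normal density. I will then average sections within each fetus and compare genotypes with fetuses as replicates.

There is no reason to spend sections on extra permeabilization trials. If the mutant values remain lower after normalization, I will report reduced progenitor density and cite the flow data as evidence that the cells were equally detectable.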